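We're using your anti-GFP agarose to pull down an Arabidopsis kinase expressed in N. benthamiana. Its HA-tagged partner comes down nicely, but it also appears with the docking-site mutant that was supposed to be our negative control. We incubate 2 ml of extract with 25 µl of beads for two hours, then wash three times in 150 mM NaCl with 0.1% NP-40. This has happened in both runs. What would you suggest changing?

My best bet is that the partner is sticking to the beads or GFP, although the mutant may also retain enough affinity to bind when overexpressed. To tell these apart, run the partner alone, with free GFP, with wild-type kinase and with the mutant. Split each extract between your current washes and stronger ones, and blot inputs and eluates for both tags.

1. If the partner comes down alone or with free GFP, it is background. Preclear with plain agarose for 30 minutes, use 10 to 15 µl of affinity beads and bind for 45 to 60 minutes at 4°C. Wash five times with 300 mM NaCl and 0.2 to 0.5% NP-40. Move the beads to a fresh tube at the last wash, since sample buffer also releases protein stuck to the plastic.

2. If those controls are clean and the mutant recovers less partner, residual binding is likely. Lower the partner's Agrobacterium OD600 to about 0.1, harvest at two days and use the stronger washes. Compare HA signal per unit of recovered GFP bait on unsaturated exposures. A consistent reduction over three experiments is a useful result, as docking mutations often only weaken binding.

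3. If background survives stronger washing, suspect aggregates or membrane fragments. Spin the extract twice at 16,000 to 20,000 g for 10 minutes and include fresh 5 mM DTT and 2% PVPP during extraction. If either protein is membrane associated, solubilise with 0.5 to 1% NP-40 first, as shared membrane fragments can bring both down even when free GFP looks clean.

If wild type and mutant still bind equally with clean controls, there may be a second contact site or a bridging plant protein. Use an unrelated GFP fusion with the same localisation as your negative control, then test the docking site by mutating the partner's corresponding motif, or by yeast two-hybrid or a pull-down with purified proteins.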